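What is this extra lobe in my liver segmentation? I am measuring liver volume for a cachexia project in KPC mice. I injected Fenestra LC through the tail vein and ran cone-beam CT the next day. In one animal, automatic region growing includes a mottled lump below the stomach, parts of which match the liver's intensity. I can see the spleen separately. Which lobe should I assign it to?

**Best answer:** Leave it out of the liver total until you have checked whether it is the pancreatic tumour. Spontaneous KPC tumours gradually collect Fenestra LC despite being fibrotic and poorly perfused. A day after dosing, some patches can match liver while others are as dim as kidney. Region growing therefore cannot tell you which organ a bright voxel belongs to.

Trace the lump in all three planes, and define the liver by its anatomy. Then look for a pancreatic mass at the same position on ultrasound. If there is one, give the whole lump its own label, including the darker parts, and recalculate liver volume. Review your other mice too.

Postponing the scan a few days is unlikely to help, because tumour contrast can persist for at least six days, by then mostly at the border.

This uptake has only been described qualitatively in one model. You can confirm it at necropsy by scanning the excised lump next to liver, spleen and kidney, with histology to establish what the tissue is.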